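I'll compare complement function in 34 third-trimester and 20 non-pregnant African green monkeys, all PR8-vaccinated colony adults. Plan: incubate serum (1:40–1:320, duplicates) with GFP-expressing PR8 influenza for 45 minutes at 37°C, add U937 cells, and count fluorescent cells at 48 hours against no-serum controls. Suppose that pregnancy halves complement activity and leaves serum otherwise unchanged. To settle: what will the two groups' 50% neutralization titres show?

The assay counts infection blocked by anything in serum, so it reports complement only if complement is what limits neutralization. Antibody from an unnoticed influenza exposure might be a modest worry in a naive colony, but these animals have all been vaccinated against the very strain being used. They should carry anti-haemagglutinin antibodies that block PR8 entry without complement, often at dilutions of hundreds or more.

Having antibody in both groups does not rescue the comparison, because it sets the endpoint in both. At 1:40 to 1:320, serum is only 2.5% to about 0.3% of the mixture, so complement is fading while specific antibody can remain effective. Complement may enhance that neutralization somewhat, but halving it would not be expected to halve the titre, and differences in vaccine response between animals could easily bury a small shift.

To measure complement, I should run CH50 and AH50 haemolytic assays. To keep a viral readout, I could use PR8-seronegative animals, comparing each serum with an aliquot heated at 56°C for 30 minutes and including lower dilutions.

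As planned, the two groups will probably show similar, high, antibody-dominated titres, with many sera possibly still above 50% neutralization at 1:320. The real twofold loss of complement activity would be largely or entirely missed.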